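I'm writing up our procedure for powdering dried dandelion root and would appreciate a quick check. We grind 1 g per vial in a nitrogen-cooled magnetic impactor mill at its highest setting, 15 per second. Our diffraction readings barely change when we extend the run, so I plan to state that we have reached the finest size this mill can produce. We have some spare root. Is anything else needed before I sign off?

Signing off now could mistake a plateau at one rate for the mill's limit. An intermediate rate may roughly halve the diameter, even when longer grinding achieves nothing.

Run fresh 1 g loads at 8, 10, 12 and 15 per second, each for four 3-minute cycles with identical cooling. Choose the rate giving the lowest surface-weighted mean diameter, D[3,2], and only afterward find the shortest time that reaches its plateau. Evidence for this behavior is limited, so repeat the best rate and those beside it on separate loads before finalizing your procedure.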